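Kinase assays measure how much phosphate an enzyme adds to a protein. Yet protein made in *E. coli* can arrive already phosphorylated, probably by the bacterium, and a gel displays old and new phosphate alike. Whenever starting material is presumed blank, whatever it brings along is credited to the experiment.

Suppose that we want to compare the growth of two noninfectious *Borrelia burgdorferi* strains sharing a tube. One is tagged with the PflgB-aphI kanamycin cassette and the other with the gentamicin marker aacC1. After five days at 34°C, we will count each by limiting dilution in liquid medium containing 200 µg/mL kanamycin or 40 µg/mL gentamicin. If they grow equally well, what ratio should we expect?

The presumed blank here is the kanamycin strain, which is expected to contribute nothing to the gentamicin count. Like the gel, a turbid or yellow well cannot report where its signal came from. An equal mixture could therefore read as high as two to one in favour of the gentamicin strain, suggesting an advantage that doesn't exist.

That direction comes from a known peculiarity. PflgB-aphI can lift gentamicin's minimum inhibitory concentration from 20 to 80 µg/mL, possibly because its enzyme acts weakly on that drug. The reverse protection doesn't occur. Phosphate can be stripped off, but this cassette must stay, so change the dose. Whether counting aacC1 cells or introducing that marker, use at least 80 µg/mL gentamicin, and first confirm that it stops the kanamycin strain alone while sparing its partner.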